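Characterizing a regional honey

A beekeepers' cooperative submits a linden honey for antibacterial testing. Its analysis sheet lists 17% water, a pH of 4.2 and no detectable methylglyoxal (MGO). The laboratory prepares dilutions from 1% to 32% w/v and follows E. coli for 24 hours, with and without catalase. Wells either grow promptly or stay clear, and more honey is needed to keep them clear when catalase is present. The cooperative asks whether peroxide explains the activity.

The ordinary catalase comparison answers this question. That comparison can mislead in MGO-rich honeys such as manuka, where catalase may relieve some MGO inhibition and so inflate the apparent role of peroxide. Such samples need matched MGO controls with and without the enzyme. This honey has no detectable MGO, so a matched control would simply be sugar solution.

First confirm that catalase alone leaves growth unchanged and that it clears a peroxide spike in the diluted honey. Run untreated broth and sugar-only dilutions alongside.

Because growth is all or nothing, compare minimum inhibitory concentrations (MICs) instead of delays. In each series, take the lowest honey concentration that prevents growth for the full 24 hours. Divide the MIC with catalase by the MIC without it, and attribute a reproducible increase to the removal of peroxide. If every catalase well grows, report that MIC as above 32% and the ratio as a lower limit.

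Describe any remaining inhibition as non-peroxide activity, using the sugar series to judge how much is osmotic.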